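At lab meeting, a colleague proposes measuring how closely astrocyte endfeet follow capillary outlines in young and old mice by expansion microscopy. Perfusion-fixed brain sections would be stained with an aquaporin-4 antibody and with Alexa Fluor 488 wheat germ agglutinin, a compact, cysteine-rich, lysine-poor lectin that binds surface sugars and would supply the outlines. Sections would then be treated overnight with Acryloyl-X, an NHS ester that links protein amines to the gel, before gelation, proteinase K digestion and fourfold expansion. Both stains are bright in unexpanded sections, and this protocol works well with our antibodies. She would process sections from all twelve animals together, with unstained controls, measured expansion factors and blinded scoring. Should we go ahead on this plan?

The outline has to survive as well as the antibody does, so let's follow each dye through the protocol. After proteinase K, a dye stays put only if its fragment is tied to the gel. An IgG has something like eighty lysines, and attaching five dyes leaves plenty for Acryloyl-X. A small, lysine-poor lectin has only a handful per subunit, and Alexa Fluor 488 is normally attached through those same amines, probably taking the most accessible ones. So the conjugate may reach the anchoring step with very few usable sites. An overnight incubation can't replace them, and brightness before expansion tells us only that it binds.

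Could it stay anyway? Its many disulfides may keep it intact through digestion, in which case one anchor would hold all its dyes. That is a real chance of success. But unanchored lectin would depend on sugars whose carrier proteins are being digested, through hours of washing. Fourfold expansion also dilutes the label about sixty-four times by volume, so retaining a tenth would leave roughly a six-hundredth of the original concentration.

I'm less worried about the dye itself, since Alexa Fluor 488 generally tolerates gelation well. Batch effects and scoring bias are covered, and she is measuring expansion. None of those controls establishes lectin retention, though. A patchy outline could read as an endfoot parting from its capillary, and if vascular sugars change with age, the dropout could differ between groups and pass straight through blinded scoring.

Some labs find this lectin poorly retained and others don't, so I can't say the stain will fail, but the risk is substantial, and finding out takes a few days. I'd hold the full batch and take one spare young section and one old section through the exact protocol, imaging the same capillaries before and after expansion, with aquaporin-4 as the comparison. If the outlines remain continuous, she can run all twelve as planned. If they break up, she should switch to biotinylated lectin with fluorescent streptavidin applied before Acryloyl-X, so that the dye sits on a protein with its own anchoring sites.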